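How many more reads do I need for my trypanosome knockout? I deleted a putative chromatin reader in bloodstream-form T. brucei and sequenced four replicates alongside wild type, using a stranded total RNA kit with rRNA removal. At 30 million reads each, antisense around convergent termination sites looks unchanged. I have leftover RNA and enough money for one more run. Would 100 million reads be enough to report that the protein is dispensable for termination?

Spend that run on stranded poly(A)-selected libraries from the same RNA. Depleted libraries hold roughly 10–100 times more baseline antisense, which probably buries local peaks like those caused by base J loss. More depth cannot enlarge a diluted fold change.

Keep your current data, since depletion catches broad, H4v-type increases that poly(A) selection misses. Within each preparation, calculate knockout over wild-type antisense using reads per million mapped, then examine termination sites and whole units separately. Report no detectable defect only if both are flat, ideally with J-null and H4v knockout controls.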